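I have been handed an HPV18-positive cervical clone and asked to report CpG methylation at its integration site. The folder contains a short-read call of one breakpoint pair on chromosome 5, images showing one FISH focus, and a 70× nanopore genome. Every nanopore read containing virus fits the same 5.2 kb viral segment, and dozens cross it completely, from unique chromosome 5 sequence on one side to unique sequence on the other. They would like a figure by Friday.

Can I credit all the viral calls to this site? I would hesitate if I had many copies and only shallow short reads. A block of back-to-back viral genomes touches host DNA just twice, so it could sit unseen alongside a mapped virus-host array, even under one focus. I would then want combed fibers and a single-cutter blot before assigning anything.

But these long reads cover the insert from end to end, and it contains one partial genome. At 70×, another array would have supplied plenty of reads running from one viral genome into the next, yet every viral read fits this insert. That confirms a single-copy integrant, and I have nothing to divide up.

I will build a reference for the inserted allele, realign the reads and call methylation as usual. For each CpG, I will divide methylated calls by all confident calls and flag poorly covered positions. The spanning reads will let me plot both flanks and the virus on the same molecules. The legend will describe the profile as that of the chromosome 5 integrant.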